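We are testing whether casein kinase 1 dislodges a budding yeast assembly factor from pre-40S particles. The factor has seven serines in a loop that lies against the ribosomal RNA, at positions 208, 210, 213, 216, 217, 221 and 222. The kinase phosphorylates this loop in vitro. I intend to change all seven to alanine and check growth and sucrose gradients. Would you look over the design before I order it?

Your loop touches the RNA, so seven substitutions could weaken binding enough for the factor to leave unphosphorylated, giving deceptively normal cells. Serines 210, 213 and 216 have the spacing casein kinase 1 favours. Order that triple alanine mutant, its overlapping pairs and its glutamate counterpart together with the seven-site allele. Compare them all with wild type and follow the one most strongly retained on particles, however few changes it carries. Evidence for this masking is thin, so if the seven-site strain is healthier, test whether its factor still leaves after kinase depletion.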